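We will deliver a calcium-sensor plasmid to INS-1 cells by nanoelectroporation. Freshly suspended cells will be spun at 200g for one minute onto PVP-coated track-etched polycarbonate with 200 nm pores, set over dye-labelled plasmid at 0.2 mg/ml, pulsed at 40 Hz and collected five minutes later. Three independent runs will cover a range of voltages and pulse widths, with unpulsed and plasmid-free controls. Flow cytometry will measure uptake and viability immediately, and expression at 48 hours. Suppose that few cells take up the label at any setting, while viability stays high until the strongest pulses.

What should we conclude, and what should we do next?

That result would show poor delivery under these conditions, but would not show that INS-1 cells resist nanoelectroporation. The unpulsed and plasmid-free controls establish background and toxicity. Neither tells you whether the cells were porated or whether DNA reached them.

Contact is my leading suspect, though only with moderate confidence. The method concentrates the field where a cell sits tightly over a pore. PVP discourages adhesion, and freshly suspended INS-1 cells tend to clump, so a one-minute spin may leave most of them separated from the pores by a conducting film of buffer. They would then stay healthy and unlabelled until the pulses became strong enough to cause damage through heating or electrode products. Death at the top settings therefore need not mean that you passed through a useful delivery window.

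An open circuit is unlikely given that toxicity, and a wider voltage sweep offers little when the present one already reaches damaging levels. The DNA concentration is reasonable, and a dim calcium sensor cannot explain missing dye signal. Cargo transport remains a real alternative, however, because a plasmid is comparable in size to a 200 nm pore and depends on being driven towards the cells. A few delivered copies could also escape detection, so good expression at 48 hours would overturn the negative reading.

If expression is also low, run one comparison at the strongest well-tolerated setting, with the lower electrode negative. Test your spun cells against cells attached overnight to the same membrane coated with fibronectin, and give parallel samples of each either plasmid or calcein, a small impermeant anion, keeping the unpulsed controls. Plasmid uptake only in attached cells would implicate contact and justify adopting that preparation. Calcein entry without plasmid would point to DNA transport, while entry of neither would direct attention to pore wetting and the voltage actually reaching the membrane.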